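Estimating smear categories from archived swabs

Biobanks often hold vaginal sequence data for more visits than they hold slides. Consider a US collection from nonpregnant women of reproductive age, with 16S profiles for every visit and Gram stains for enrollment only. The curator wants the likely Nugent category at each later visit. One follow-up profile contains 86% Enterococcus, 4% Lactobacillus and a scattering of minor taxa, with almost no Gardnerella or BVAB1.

The best prediction for this profile is 0–3. Adding morphotype points suggests 4–6, because missing lactobacilli contribute four and cocci contribute nothing. However, Enterococcus and Staphylococcus communities most commonly receive low scores. One untested explanation is that organisms forming a small share of the reads can still be numerous enough to count on a slide.

Prediction should therefore proceed by subtype. After harmonizing taxon names, compare sample proportions p with each VALENCIA centroid q, using θ = Σpq / (Σp² + Σq² − Σpq). Select the largest θ and review doubtful matches. Assign the low category to IV-C2 (Enterococcus) and IV-C4 (Staphylococcus). Do not pool them with the rest of IV-C, which gives mixed results overall. Lactobacillus-dominated types generally score low, and types rich in Gardnerella or BVAB1 score high.

Because the coccal subtypes are sparsely documented, check them against blinded readings of the enrollment slides, noting how many women represent each. Recount rods and cocci separately where results disagree. A predicted low score does not demonstrate vaginal health.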